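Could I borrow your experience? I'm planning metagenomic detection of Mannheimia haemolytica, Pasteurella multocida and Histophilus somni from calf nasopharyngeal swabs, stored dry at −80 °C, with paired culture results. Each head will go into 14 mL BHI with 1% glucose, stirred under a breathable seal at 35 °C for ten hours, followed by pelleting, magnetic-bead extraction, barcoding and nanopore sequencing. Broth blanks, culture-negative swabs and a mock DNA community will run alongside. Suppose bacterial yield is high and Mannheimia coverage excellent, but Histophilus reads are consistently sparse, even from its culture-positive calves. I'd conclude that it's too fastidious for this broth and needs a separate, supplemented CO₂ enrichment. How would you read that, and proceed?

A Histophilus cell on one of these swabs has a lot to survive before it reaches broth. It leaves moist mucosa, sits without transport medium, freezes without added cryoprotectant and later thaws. It then enters a broth without its preferred CO₂ and supplements, beside faster neighbours. Any of this might stop it or merely delay it. Could your result tell those apart? One sample at ten hours cannot, and abundant Mannheimia says nothing about where Histophilus is on its own growth curve.

Logic goes no further, but experimental results indicate that Histophilus can survive dry freezing and multiply in aerated glucose BHI. It tends to peak near fourteen hours, well after total growth has levelled off, so a ten-hour harvest can understate it severalfold. That timing rests on limited evidence and is worth confirming in your hands.

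I would hold off on a separate enrichment and incubate a few culture-positive and negative swabs longer in the existing broth. Take aliquots at zero and every two hours from eight to sixteen, and run qPCR for each species. Set the harvest from the curves of the positive swabs, expecting about fourteen hours.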